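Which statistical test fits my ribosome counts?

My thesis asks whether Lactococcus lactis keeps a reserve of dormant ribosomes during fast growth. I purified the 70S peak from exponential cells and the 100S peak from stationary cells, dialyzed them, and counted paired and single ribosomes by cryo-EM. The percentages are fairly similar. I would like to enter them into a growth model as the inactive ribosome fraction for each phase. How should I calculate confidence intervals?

The standard route is to bootstrap the counts, but that would put error bars on a quantity that may not describe your cells. You selected single gradient peaks, and the 70S material can gain abundant true dimers afterward. The likely reason is that long hibernation promoting factor (HPF) is a dimer, leaving any monomer that carries it free to grab a vacant ribosome. Similar grids therefore do not establish similar dormancy.

Report 2D/(2D+M), where D counts dimers and M counts monomers, strictly as a grid measurement, after checking that pairs have a consistent 30S–30S interface. Do not subtract the exponential value as noise. A proper negative comes from cells lacking HPF or its dimerization domain.

The mechanism is only inferred, so spin your dialyzed 70S sample through another gradient and blot for HPF. If a 100S peak appears, dimers were present before vitrification.

For the model, whole-lysate gradient profiles are a better starting point, although they also depend on handling, and a ribosome sedimenting at 70S is not necessarily active.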